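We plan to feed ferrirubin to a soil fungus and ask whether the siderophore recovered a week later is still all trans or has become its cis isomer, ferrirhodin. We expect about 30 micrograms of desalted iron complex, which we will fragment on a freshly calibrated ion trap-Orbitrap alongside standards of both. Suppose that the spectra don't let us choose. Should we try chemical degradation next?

Most people would first suspect the instrument, but with a fresh calibration and standards in the same session I wouldn't spend time there.

Consider instead that you would have examined the molecules in only one chemical state. When two isomers fragment alike, that tells you about the particular ions selected, and another form of the same pair may behave quite differently. Your sample and both standards will all contain iron, and these complexes do give similar spectra. You could mistake that resemblance for evidence that the fungus changed nothing, or destroy a scarce sample in the belief that MS/MS had failed.

The iron-free ligands take different fragmentation routes, for reasons that remain unknown, so remove the metal before degrading anything. Heat with excess 8-hydroxyquinoline at 60 °C for 30 minutes, extract five times with chloroform, and desalt the water layer on C18. Try a portion first, as this is a milligram-scale recipe. Confirm a mass drop of 52.91 Da, then fragment m/z 958.47 at about 35% normalized collision energy.

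The trans ligand expels an internal hydroxyornithine while keeping its three acyl groups, giving a strong peak at 828.399. The cis ligand mainly sheds those groups in turn, giving 846.42, 734.37 and 622.32. Partly isomerised molecules are untested, so strip both standards in the same way and leave any intermediate pattern unassigned.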